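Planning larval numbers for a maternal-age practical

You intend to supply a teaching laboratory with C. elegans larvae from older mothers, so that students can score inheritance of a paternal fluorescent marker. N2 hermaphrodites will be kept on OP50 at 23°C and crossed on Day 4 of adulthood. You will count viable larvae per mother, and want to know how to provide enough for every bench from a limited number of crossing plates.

Offspring counts from Day 4 crosses depend on the mothers' earlier treatment: hermaphrodites briefly given FUdR produce more than those that receive only males. This is easy to overlook because the drug is ordinarily used to prevent hatching. Supplying males addresses the mothers' dwindling sperm, but misses this extra, so far unexplained, yield.

**What to try:** Keep synchronized worms on 25 µM FUdR from hour 48 to hour 72 after preparing eggs. Rinse them onto fresh OP50 plates lacking the drug. On the sixth day after egg preparation, cross them to Day 1 males.

**What to check:** Ahead of the class, set up single-mother crosses with treated and untreated worms, using your marked males, equal transfers and abundant food. Count living larvae and inspect them. Whether the treatment alters offspring health is unsettled, so students should not attribute any defects to maternal age alone.

**What to choose:** Stay with ordinary crosses if they fill every bench or perform just as well. If they fall short and treatment gives clearly larger broods, prepare the class material with the pulse.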